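Neurobiologists who label toxin-silenced neurons with a fluorescent protein naturally take unlabelled synapses to be working. But the toxin acts at expression levels too low for the label to show, so silenced synapses enter the control group and shrink the measured difference. Whenever group membership requires a sign that some true members lack, those members contaminate the comparison group.

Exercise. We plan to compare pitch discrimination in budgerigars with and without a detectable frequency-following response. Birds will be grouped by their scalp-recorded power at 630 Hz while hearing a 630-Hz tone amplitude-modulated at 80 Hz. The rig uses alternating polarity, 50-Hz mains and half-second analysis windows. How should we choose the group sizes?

Solution. Membership again hangs on a single sign. The carrier peak stands for the fluorescence, and birds following only a sideband, 550 or 710 Hz, would be the unlabelled but silenced synapses. They could dilute a real behavioural difference, and adding birds would not remove that bias.

Healthy human listeners can have a detectable sideband response without one at the carrier. Whether budgerigars do needs a pilot. Unlike invisible fluorescence, this evidence can be read from the same recording. Remove 550 Hz, the eleventh mains harmonic. Subtract the polarity averages, test 630 and 710 Hz against surrounding noise at 0.025 each, and note any birds passing only at 710 Hz. Class a bird as responding if either passes, and calculate group sizes from that classification.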